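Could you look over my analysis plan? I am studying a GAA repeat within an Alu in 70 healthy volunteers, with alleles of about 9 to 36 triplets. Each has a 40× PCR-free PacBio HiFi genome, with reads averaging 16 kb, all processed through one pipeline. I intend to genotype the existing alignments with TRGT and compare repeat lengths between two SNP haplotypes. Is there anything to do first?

Your plan is sound, and you can start with the data you have. Repeats like this cause trouble in short-read genomes, where a longer normal allele occupies most of a read and the remaining Alu sequence anchors poorly. Few usable reads span it, so it gets missed or mis-sized, and everyone being compared needs long-read amplicons.

Your reads average 16 kb. Nearly every read touching the repeat will cross the whole Alu and extend into unique sequence on both sides. You can expect about 20 spanning reads per allele, whether it has 9 triplets or 36. Amplifying the locus would add work and introduce PCR stutter.

Run TRGT with one repeat definition for all 70 volunteers. Phase the nearby SNPs, and use the reads that carry both SNPs and repeat to assign each allele to its haplotype. Do the ordinary quality checks, looking at support per allele and viewing the reads for any odd call. Then compare the two length distributions as you intended.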